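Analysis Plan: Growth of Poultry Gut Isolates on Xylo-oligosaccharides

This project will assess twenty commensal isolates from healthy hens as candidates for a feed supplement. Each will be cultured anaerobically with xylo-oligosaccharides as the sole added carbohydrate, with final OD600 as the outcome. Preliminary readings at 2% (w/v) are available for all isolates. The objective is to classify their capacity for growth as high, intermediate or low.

Classification will use each isolate's peak blank-corrected final OD across 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% substrate, measured in biological triplicate over 72 hours and confirmed independently. The preliminary readings are insufficient because yield can decrease at higher oligosaccharide concentrations. Losses approaching half are possible on 2′-fucosyllactose, although support is sparse and the series must establish whether this substrate behaves similarly. We will report the peak concentration, the shortfall calculated as 1 − (OD at 2% / peak OD), and any change of class. Low plateaus alone will not be attributed to acidification.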